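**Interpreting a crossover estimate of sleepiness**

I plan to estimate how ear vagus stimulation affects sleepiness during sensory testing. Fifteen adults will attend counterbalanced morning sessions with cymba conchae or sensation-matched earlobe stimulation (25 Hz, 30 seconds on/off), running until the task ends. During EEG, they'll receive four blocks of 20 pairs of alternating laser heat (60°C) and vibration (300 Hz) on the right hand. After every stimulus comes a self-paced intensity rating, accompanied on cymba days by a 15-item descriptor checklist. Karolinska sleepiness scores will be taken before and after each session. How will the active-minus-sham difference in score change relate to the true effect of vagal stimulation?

I count 160 stimuli per session, from four blocks of 20 pairs. Self-pacing alone worries me little, since a one-second difference per rating adds under three minutes.

The checklist is much larger, and occurs only on cymba days. Fifteen items after 160 stimuli means 2,400 extra judgements. At roughly one to two seconds each, that adds 40 to 80 minutes to a task that might otherwise take 30 to 45. Because stimulation continues until the task ends, it also adds roughly 20 to 40 minutes of current.

Could answering questions, or finishing later in the morning, keep people alert? Perhaps a little, but I expect repetitive work while sitting still for EEG to outweigh that. It could plausibly add a Karolinska point or more, rivalling any vagal effect. Counterbalancing cannot cancel something that always accompanies active treatment.

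I therefore expect the difference to be biased towards greater sleepiness with cymba stimulation, exaggerating sedation or masking or reversing an alerting effect. Adjusting for duration afterwards would be unreliable because the conditions would barely overlap. I would use the checklist in both sessions or neither, and fix trial timing, stimulation duration and the interval between sleepiness scores.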